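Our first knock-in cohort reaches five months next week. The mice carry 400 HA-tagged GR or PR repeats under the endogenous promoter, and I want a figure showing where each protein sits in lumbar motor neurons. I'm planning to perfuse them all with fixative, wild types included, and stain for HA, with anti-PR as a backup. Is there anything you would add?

Freeze unfixed cord from some mice of each genotype so you can measure polyPR in denatured lysate. Expect GR to stain, but PR may look like wild type with both HA and your backup, as each needs accessible epitope after fixation. Evidence is sparse, so try both.

Sonicate the frozen tissue in RIPA with 2% SDS, spin, and run a PR sandwich immunoassay alongside wild-type and GR controls. Compare transcripts by RT-qPCR between a shared upstream exon junction and the tag. If only the sections are negative, your figure should say that polyPR is expressed and its location is undetermined.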